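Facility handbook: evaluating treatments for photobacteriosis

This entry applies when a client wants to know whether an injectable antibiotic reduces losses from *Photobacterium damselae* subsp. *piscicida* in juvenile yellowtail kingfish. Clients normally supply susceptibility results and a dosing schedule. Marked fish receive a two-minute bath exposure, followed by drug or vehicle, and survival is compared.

1. Obtain approval for wounding. Short baths cause low, unpredictable mortality in undamaged kingfish even at 10⁷ CFU/mL, so titration alone leaves a drug little to prevent.
2. Before every exposure, anesthetize each fish and cut the tail once, 1–2 mm, blind to allocation. This step matters most, because a consistent opening lets dose govern mortality.
3. Calibrate three weeks ahead at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, dividing about 20 untreated fish per dose between two tanks. Add intact comparators, because evidence is limited and isolates may differ. Target 60–80% mortality.
4. Bathe fish promptly after cutting for two minutes in aerated seawater, and plate a sample to confirm the dose.
5. Mix groups equally in each tank at about 22°C to balance tank effects. Infection seldom passes to uninjured fish.
6. Keep cut, vehicle-injected, sterile-bath controls in shared and separate water, because cuts and needle marks may admit bacteria from tankmates.
7. Euthanize moribund fish. Test their kidneys and those of survivors by culture and PCR, because survival does not prove clearance.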